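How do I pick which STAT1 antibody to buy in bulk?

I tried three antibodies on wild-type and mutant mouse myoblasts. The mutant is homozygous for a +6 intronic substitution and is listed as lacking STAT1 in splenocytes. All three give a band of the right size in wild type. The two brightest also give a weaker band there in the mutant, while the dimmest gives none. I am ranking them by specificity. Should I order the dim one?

Hold the order, because the bright antibodies may be detecting real STAT1. A +6 substitution can permit some normal splicing, and absence in splenocytes need not carry over to myoblasts. The GCN2 Atchoum allele likewise yields protein in fibroblasts despite its reported absence in macrophages.

Run wild-type, mutant and validated STAT1 deletion myoblasts on one membrane per antibody. If the mutant's band disappears in the deletion, it is residual protein, and your dim antibody may simply miss it. If it remains, suspect cross-reactivity. Rank specificity using the deletion lane.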